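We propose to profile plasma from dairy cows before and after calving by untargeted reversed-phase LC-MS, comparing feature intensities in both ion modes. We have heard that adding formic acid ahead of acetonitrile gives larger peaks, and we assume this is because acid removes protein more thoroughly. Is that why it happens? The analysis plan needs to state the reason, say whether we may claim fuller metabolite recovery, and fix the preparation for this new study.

Expected effect. Plasma brought to 1% formic acid before acetonitrile precipitation gives higher average signal in both polarities. Reproducibility also improves, mainly in positive mode. Acetonitrile alone returns slightly more features, but its weaker and noisier measurements are less suited to following changes around calving. The effect is known for plasma, which is our material, and we will rely on it.

Explanation. Better protein removal is not the cause. Neither is a shift in adduct proportions or the acidity of the final extract, and acid added to a finished extract does not raise signal, though it partly tightens replicates. The actual cause is unsettled. Acid may release hydrophobic metabolites from proteins, or it may instead alter what remains dissolved or reduce ion suppression. Because a peak can grow without any more of the compound being extracted, higher intensity will not justify a claim of fuller recovery.

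Preparation. Each 50 µL plasma aliquot will receive 5.6 µL of 10% aqueous formic acid and be mixed. This reaches 1% (v/v), the level at which performance steps up, with no added benefit from raising it to 5%. After an interval held constant across tubes, we will add four volumes of cold acetonitrile and vortex. Tubes will be chilled for 30 minutes and centrifuged at 16,000 × g for 15 minutes at 4 °C, and the supernatants will be collected. Blanks and pooled controls will pass through identical steps.

Comparison. We will inject extracts in random order and compare intensities within each cow, treating the polarities separately. No extract made with acetonitrile alone will enter the comparison, because a preparation difference could then pass for an effect of calving.

Decision. We will remove the protein-removal rationale from the proposal, describe the step as improving signal and precision, and pretreat every tube from both sampling times at 1% formic acid.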